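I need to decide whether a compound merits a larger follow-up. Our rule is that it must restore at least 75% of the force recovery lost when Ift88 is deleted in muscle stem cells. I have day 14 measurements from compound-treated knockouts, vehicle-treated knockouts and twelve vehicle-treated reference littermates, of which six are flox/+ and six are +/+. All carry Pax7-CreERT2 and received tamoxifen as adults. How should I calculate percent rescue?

First remove the six flox/+ animals from the reference, because it defines what counts as full recovery. Muscle stem cells missing one Ift88 allele can be less often ciliated and regenerate muscle less well. Including these mice shrinks the apparent knockout deficit, which is the denominator of your rescue score.

Normalize each mouse's force to its preinjury value. Then use group means to calculate

percent rescue = 100 × (treated knockout − vehicle knockout)/(vehicle wild type − vehicle knockout),

where wild type means only the Cre-positive +/+ mice. Report a confidence interval, since a ratio from small groups can be imprecise.

This choice could reverse your decision. Pooling multiplies the denominator by 1 − ph, with p the heterozygous share of the reference and h their fraction of the knockout deficit. Your p is one half. If h were also one half, a true rescue of 60% would read as 80% and wrongly pass.

Little evidence fixes the value of h, so plot the heterozygotes separately to see where yours fall.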